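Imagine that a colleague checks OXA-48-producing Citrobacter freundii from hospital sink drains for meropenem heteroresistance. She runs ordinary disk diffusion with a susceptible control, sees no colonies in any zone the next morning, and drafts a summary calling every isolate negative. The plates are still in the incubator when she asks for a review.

The summary is premature. In Klebsiella pneumoniae with this enzyme, in-zone colonies can be invisible at 20 hours yet show by 40. For Citrobacter, that is a risk to check. She should keep her standard-time diameters, mark clear zones undetermined, and reread the plates and control at 40 hours.

Any late colonies are presumptive even if the control stays clear, since they could be a resistant minority or ordinary survivors of a drug the isolate has degraded. She should return to overnight reading only if a representative set shows nothing new on her agar.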